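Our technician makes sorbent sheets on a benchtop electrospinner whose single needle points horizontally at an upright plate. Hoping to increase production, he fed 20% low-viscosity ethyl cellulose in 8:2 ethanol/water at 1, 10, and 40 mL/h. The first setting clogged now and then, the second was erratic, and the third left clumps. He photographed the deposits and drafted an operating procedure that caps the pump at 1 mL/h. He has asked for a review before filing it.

The clumps appeared at 40 mL/h, an intermediate rate at which horizontal spinning of this solution tends to agglomerate. They do not establish a ceiling, because uniform fibers can form at 150 mL/h even sideways. With fume extraction and the plate grounded, he should continue through 60, 100, and 150 mL/h, accepting a withdrawn cone if the jet is steady. Pointing downward is preferable where possible, although gravity's role is unsettled. Evidence across instruments is thin, so he should set the cap at the highest rate where repeat runs and micrographs confirm distinct, porous fibers without beads.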